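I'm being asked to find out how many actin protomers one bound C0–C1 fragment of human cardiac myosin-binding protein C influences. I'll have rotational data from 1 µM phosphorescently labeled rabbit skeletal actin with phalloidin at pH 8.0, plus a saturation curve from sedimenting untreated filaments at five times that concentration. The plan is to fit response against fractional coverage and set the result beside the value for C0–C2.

A quick fit would put C0–C1's cooperativity at roughly half its real value at low coverage. The saturation curve predicts about twice what binds in my optical samples, so the response would be shared among too many molecules. C0–C2 escapes this over its effective range, so the error would look like biology. The cause is unknown, and twofold is too rough to use as a correction. I'll sediment both fragments throughout the titration, using the optical assay's actin preparation, concentration, buffer and temperature, and fit against the coverage I measure.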